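A +16 Da xyloglucan peak may be an oxidized sugar

When profiling free plant oligosaccharides by MALDI, it is natural to read a peak 16 Da above a sodium adduct as the potassium adduct. For the xyloglucan heptasaccharide XXXG (Hex₄Pent₃), these fall at m/z 1085.338 and 1101.312. However, extracts of germinating Arabidopsis xyl1 seeds (48 h at 4°C, then 36 h at 22°C in light) contain oxidized XXXG. Its sodium adduct, calculated at 1101.333, is too close to the potassium adduct for routine MALDI-TOF to resolve.

In negative-mode LC-MS of these extracts, unmodified XXXG is barely detectable, and an ion 15.995 Da heavier is stronger. The extra mass is an oxygen bound to a glucose. Loss of the α-xylosidase XYL1 lets this oligosaccharide accumulate, whether or not the glycosidases AXY8 and BGAL10 are active. What adds the oxygen isn't established. It may be an oxidase in the seed, though oxidation during extraction is also possible.

The following method detects both forms. Extract without glycanase, adjusting to 70% ethanol. Run size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid into high-resolution negative-mode MS, and search for [M−H]⁻ at both 1061.341 and 1077.336. Then fragment the heavier ion. Oxidized XXXG gives 941 by a 136 Da cross-ring loss, in place of the usual 120 Da, along with ions at 131, 149, 293, 353 and 647.

Integrate each form separately, normalizing to sucrose if its level is stable. Don't read signal ratios as molar proportions without standards, since the oxidized form may ionize much better.

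The oxidized form occurs in germinating xyl1, bgal10 xyl1, axy8 xyl1 and axy8 bgal10 xyl1 seeds. A weak, inconsistent ion at 1239 is probably oxidized XXLG, and more substituted forms are not detected. Don't assume that oxidation is present or absent in dry seeds, fruits, other tissues or other species. Culture medium from xyl1 seedlings can contain unmodified XXXG. Potassium remains the right assignment when high-resolution MS places the peak 15.974 Da above the sodium adduct.

As a cheap check on a MALDI peak at 1101, respot with excess sodium, which should shrink a potassium adduct relative to 1085. If the peak persists, try negative-mode LC-MS/MS first, and spike unmodified XXXG into wild-type tissue before grinding to control for oxidation during handling.

With only a routine MALDI spectrum of free oligosaccharides, don't count 1101 as unmodified XXXG. Report it as the potassium adduct, the oxidized sodium adduct, or a mixture.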